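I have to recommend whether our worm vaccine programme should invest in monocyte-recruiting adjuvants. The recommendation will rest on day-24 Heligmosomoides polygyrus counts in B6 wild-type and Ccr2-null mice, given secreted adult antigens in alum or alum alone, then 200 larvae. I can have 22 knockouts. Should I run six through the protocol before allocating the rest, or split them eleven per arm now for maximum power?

I'll run the six first. Eleven per arm buys no power if one arm is gone, and at this dose alum-only knockouts die or need culling with gut bleeding on days 7–9. Vaccinated knockouts live and clear the lumen. I would be resting an investment on an interaction I couldn't estimate.

So three knockouts get vaccine and three get alum, housed with wild-type littermates. I'll follow them for two weeks after challenge under humane endpoints, watching hardest on days 6–10. So few mice can exclude only heavy mortality, so the checks will continue in the main cohort.

If illness is confined to alum-only knockouts, the remaining knockouts get vaccine and are compared with vaccinated wild types. Alum-only wild types will show that the larvae took. I'll also search the intestinal wall, because live worms left there would change my advice even with an empty lumen.

My recommendation will rest on whether vaccinated mice still clear worms without CCR2, with each group's survival printed next to its burden.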